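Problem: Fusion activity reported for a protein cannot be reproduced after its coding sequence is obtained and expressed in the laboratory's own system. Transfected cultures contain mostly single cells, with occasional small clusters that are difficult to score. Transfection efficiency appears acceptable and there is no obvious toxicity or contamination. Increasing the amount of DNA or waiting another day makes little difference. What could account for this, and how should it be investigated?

The likeliest cause is that the new construct produces too little active protein at the cell surface. Fusion often has an expression threshold, and a transfection marker does not show that it has been reached. The quickest test is to run the original plasmid and the new one side by side, ideally in both laboratories' cells, with empty vector and a known fusogen. Failure that follows the plasmid points to the first cause below, and failure that follows the cells points to the second.

1. The construct differs. A weaker promoter or poor Kozak sequence can lower expression, and tags can block function. A downstream IRES reporter may also hide a weak fusogen's activity, even when a strong control works in the same vector. Sequence the whole plasmid, confirm the isoform, and express it untagged and alone from a plain CMV or CAG vector, with the marker on a separate plasmid in parallel wells.
2. The cells lack a receptor or partner. Use the published line or supply the missing component, remembering that some fusogens are needed in both cells.
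3. A required condition is missing. Aim for near confluence during fusion, and check whether the original method used protease activation or a low-pH pulse.
4. Weak fusion is being overlooked. Mix two differently labeled populations and look for shared cytoplasm, or use split luciferase, which distinguishes fusion from clumping.

If the original materials also fail while the positive control works, confirm surface expression and compare detailed protocols with the authors before doubting the reported activity.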